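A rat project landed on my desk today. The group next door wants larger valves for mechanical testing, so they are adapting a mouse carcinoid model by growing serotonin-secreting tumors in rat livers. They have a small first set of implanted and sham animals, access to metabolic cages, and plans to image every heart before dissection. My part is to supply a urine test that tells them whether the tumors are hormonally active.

Whatever appears in urine depends on how the animal disposes of tumor serotonin. Some is oxidized to 5-HIAA, some is conjugated, and a little leaves unchanged. In mice, 5-HIAA can remain close to control values despite right valve remodeling, while urinary serotonin rises. Simply borrowing the hospital test could therefore make active tumors look silent.

I cannot assume rats behave likewise. Even the mouse evidence is narrow and inconsistent between labs, so I will pilot both analytes.

I'll collect each rat's final 24 hours of urine and freeze it at once. Thawed samples get ten minutes at 2,000 × g and 4°C, followed by acidification to pH 2–3. Once sham urine has given me a quantification limit, I'll measure unconjugated serotonin by electrochemical HPLC, along with 5-HIAA and creatinine.

Next I'll compute ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] and the corresponding 5-HIAA ratio. I'll recommend whichever separates implanted rats from shams and follows right valve volume, then confirm it in another cohort. Neither test puts a needle near their valves.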